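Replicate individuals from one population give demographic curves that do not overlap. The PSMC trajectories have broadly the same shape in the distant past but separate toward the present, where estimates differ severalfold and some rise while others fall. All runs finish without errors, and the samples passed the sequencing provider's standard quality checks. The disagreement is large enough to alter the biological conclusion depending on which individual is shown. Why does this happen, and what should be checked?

The likeliest cause is uneven heterozygote calling, usually from coverage differences that provider checks don't catch, compounded by PSMC's weak resolution near the present. Check these in order:

1. Compare mapped depth, missing data and heterozygosity. Below about 18x, missed heterozygotes distort the curve. Downsample to equal depth and call everything again with the same pipeline and repeat mask. If the curves converge, the cause was technical. Use autosomes only, especially if the curves group by sex.

2. Run 100 bootstraps per individual. One genome holds few recent coalescences, so broadly overlapping bands suggest noise. For sharp recent spikes, run everyone with -p "4+25*2+4+6", "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6", since splitting the first time block can remove a false peak in one genome and create one in another. Bootstrap and report the pattern that minimises single-interval spikes for each, and trust differences between individuals only if they also appear under a shared pattern.

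3. Look for long runs of homozygosity in individuals whose curves fall. Recent inbreeding depresses the young end, so mask those runs and repeat.

4. Inspect individuals whose curves rise. Skewed allele balance suggests contamination, which calls for replacing the sample. Normal balance with an outlying PCA position suggests migrant or admixed ancestry, so analyse that individual separately.

Show every individual with its bootstraps, and draw conclusions only where they agree. If the recent period is essential, use SMC++ with more genomes, or GONE with a few dozen individuals for roughly the last 100 generations.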